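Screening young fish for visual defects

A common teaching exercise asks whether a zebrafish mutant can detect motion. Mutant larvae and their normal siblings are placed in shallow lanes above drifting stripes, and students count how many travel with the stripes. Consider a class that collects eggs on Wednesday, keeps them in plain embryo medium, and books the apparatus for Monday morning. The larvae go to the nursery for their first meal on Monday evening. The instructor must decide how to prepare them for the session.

Run the test on Monday as booked, with ordinary care and the normal siblings as the reference. Feeding schedules matter in the similar assay on stage 48 Xenopus tadpoles, which go without food for about 24 hours because full animals often move too little to show a direction. These larvae have lived entirely on yolk, so there is no meal to withhold, and a tadpole rule should not be assumed to suit fish anyway. Give both genotypes identical lighting and stripe speed, and compare the fractions that travel with the pattern.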